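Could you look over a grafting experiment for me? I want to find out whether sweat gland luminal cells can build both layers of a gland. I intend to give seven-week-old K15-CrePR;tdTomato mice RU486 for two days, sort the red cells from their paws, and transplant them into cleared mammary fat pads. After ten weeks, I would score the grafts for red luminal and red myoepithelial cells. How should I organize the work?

Your donors' age stands out. Even two days of adult induction labels myoepithelial cells too, so a two-layered graft wouldn't demonstrate luminal bipotency. Dosing at postnatal days 5–9 reportedly marks luminal cells alone, but labs disagree, so test it with your reporter and dose. At day 22, count red cells by layer using K8 and p63, including separately housed vehicle controls. You need good luminal labeling and virtually none in myoepithelium or controls. Repeat the staining at donor age, and graft only from a cohort that passes both times.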